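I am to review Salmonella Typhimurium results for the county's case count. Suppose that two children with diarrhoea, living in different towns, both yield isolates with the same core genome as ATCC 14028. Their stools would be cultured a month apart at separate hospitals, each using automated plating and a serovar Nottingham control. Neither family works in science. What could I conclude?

I'd be tempted to read a shared history into a shared sequence. But that needs the sequence to be confined to one source, and a strain handed around the world can also be living, unchanged, in unrelated places. Possibly it escapes often and never lasts long enough to diverge.

So I could go wrong twice here. I might strike off two sick children as control contamination, or declare that they caught it from the same thing. Descendants of 14028 occur in patients and food, and having no laboratory connection doesn't make a result false.

The match alone establishes neither contamination nor laboratory exposure, and it doesn't link the children. I'll confirm that no laboratory handling either specimen keeps 14028, which would make contamination unlikely. I'll check the assemblies for engineered markers and newly acquired natural plasmids or prophages, expecting that there may be neither. I'll ask about food, animals, practical classes and contacts who transport biological waste, and request fresh stools for independent culture. Unless separate evidence shows contamination, both children stay in my count as provisional cases, source unresolved.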